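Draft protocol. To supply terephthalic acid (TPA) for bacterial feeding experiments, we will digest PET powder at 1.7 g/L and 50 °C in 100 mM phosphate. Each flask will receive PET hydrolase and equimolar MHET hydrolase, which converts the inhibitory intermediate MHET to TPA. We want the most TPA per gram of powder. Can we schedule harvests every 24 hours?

Comments. Acidification is no concern, since this buffer easily absorbs the acid from so little plastic. The schedule, however, assumes that an additive has paid off by harvest. Anything that works by clearing an inhibitor helps only once that inhibitor would have built up, while any interference can begin immediately. MHET accumulates slowly in dilute powder, so daily harvests could give clean TPA while wasting PET.

Even a little free MHET hydrolase can lower conversion at 24 hours, with an intermediate dose pulling ahead only around 48. Laboratories disagree on this, so check before fixing the calendar.

1. Hold the PET hydrolase constant, and add helper at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1.
2. Sample at 12, 24, 36 and 48 hours.
3. Calculate conversion from TPA, MHET and the diester BHET together, and multiply by TPA's fraction to get yield.
4. Choose the dose and harvest interval together on that yield, and confirm them in a separate series.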